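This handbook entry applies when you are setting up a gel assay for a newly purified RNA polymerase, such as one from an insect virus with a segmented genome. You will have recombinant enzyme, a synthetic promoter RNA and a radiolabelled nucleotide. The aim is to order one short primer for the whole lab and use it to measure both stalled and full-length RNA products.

1. Before ordering in bulk, compare primers matching two and three template bases in both partial and complete NTP mixes. Success in a partial mix can mislead. With tilapia lake virus polymerase, an uncapped three-match primer extends weakly in ATP and UTP but gives nothing detectable in all four NTPs, whereas its two-match counterpart works in both. That evidence is qualitative and covers one primer pair. Influenza polymerase accepts either overlap in capped primers, so your enzyme needs its own test.

2. Make the partial mix without the nucleotide that pairs at the active site's +1 position, since competition from that nucleotide is the suspected cause. Ensure that both primers can still extend and take up label.

3. Run each primer in that mix, with increasing amounts of the omitted nucleotide, and in the complete mix. Use one gel so that the lanes are comparable.

4. Total the extended product in each lane, because a stalled band can vanish merely by lengthening.

5. If both primers keep yielding product, order either. If only the three-match primer loses its product, order the two-match version.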